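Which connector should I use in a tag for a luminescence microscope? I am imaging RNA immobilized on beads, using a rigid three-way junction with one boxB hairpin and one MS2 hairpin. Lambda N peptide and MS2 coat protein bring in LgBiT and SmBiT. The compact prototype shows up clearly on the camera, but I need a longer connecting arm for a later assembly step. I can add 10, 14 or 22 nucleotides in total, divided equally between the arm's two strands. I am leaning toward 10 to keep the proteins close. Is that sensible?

I would try 22 first. Ten nucleotides shared between two strands make only half a helical turn, which could leave your beads invisible. The familiar 33 degrees applies to a base pair, and using it per nucleotide would double your estimate.

1. Predict the fold of each entire tag and count the pairs gained over the prototype. You should find 5, 7 and 11. If a design program already reports base pairs, do not halve them again.

2. Multiply those counts by 33 degrees for twist and by 0.28 nm for length. That gives about 165 degrees and 1.4 nm, 231 degrees and 2.0 nm, and 363 degrees and 3.1 nm.

3. Give orientation priority over closeness. Facing the wrong way can extinguish the signal even with flexible protein linkers, while sitting farther apart in the right orientation tends only to weaken it.

4. Make a ladder from 0 to 24 added nucleotides and look for a dip followed by a partial return, which separation alone cannot explain. Support for this behavior is limited to one family of four-way junctions, so your own minimum may be shifted. An arm that stays unpaired should show no such cycle.

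5. Swap the positions of boxB and MS2 and test both arrangements before tuning hairpin stems or linkers. One arrangement may be completely dark, whereas tuning is likely to bring small gains at best.

6. Recheck adjacent arm lengths if you alter the reporter, for example by attaching a fluorescent protein to shift its color.

Keep the exposure fixed, use low-affinity SmBiT, and divide by the signal from RNA-free beads in the same reporter mix. Include a flexible tag for comparison, plus single hairpins and a nonbinding mutant, which should stay at background. Titrate and match RNA loading, since surplus RNA captures the halves separately. Rule out misfolding in any construct that stays dark.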